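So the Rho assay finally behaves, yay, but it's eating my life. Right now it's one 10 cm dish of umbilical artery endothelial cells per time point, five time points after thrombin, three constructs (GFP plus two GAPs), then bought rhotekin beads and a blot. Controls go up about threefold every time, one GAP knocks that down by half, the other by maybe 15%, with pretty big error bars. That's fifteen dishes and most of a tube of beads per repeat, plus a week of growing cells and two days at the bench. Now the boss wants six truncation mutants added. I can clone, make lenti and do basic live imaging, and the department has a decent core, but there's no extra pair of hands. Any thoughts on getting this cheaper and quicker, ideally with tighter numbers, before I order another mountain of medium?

I'd switch to a live Rho biosensor, so one well gives the whole time course. Make one lentiviral batch of cells expressing dTomato-2xrGBD plus a far-red cytosolic reference, then add your nine GFP constructs in glass-bottom multiwells.

On the core's confocal, record two minutes of baseline, add thrombin and image every 15 seconds for 15 minutes. Measure cytosolic sensor depletion against each cell's own baseline, comparing similar GFP levels, which should tighten things. Aim for 20 to 30 cells per construct on three separate days, with days as your n.

Pilot your existing three constructs first, and keep pull-downs for confirming hits at the peak. If imaging disappoints, G-LISA at baseline and peak needs only six-well cultures. That 15% effect may stay unresolved either way. If that GAP sits at adhesions, image the same sensor by TIRF before calling it weak, since whole-cell readouts can miss inhibition confined to the basal membrane.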